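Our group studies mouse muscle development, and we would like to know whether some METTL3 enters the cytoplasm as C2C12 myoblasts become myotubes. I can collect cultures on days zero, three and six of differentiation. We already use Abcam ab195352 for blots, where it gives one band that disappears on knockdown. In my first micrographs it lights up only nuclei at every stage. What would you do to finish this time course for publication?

Treat the question as still open. That antibody detects nuclear and cytoplasmic METTL3 after denaturation, yet shows little of the cytoplasmic pool by immunofluorescence. Your myotubes could look purely nuclear whether or not protein has moved, and knockdown cannot distinguish those possibilities.

The most useful change is to image the series with Proteintech 15073-1-AP. Pick the dilution that best separates normal from METTL3-depleted cells in each compartment, since haze across a broad myotube can resemble real signal.

The antibody difference is known from a single laboratory and needs checking in mouse muscle cells. At each stage, blot whole-cell, nuclear and cytoplasmic lysates for METTL3 and purity markers. Your Abcam stock is fine for that. If you can, also express tagged METTL3 in depleted cells and see whether tag and METTL3 staining agree under your fixation.

Once the new stain detects a confirmed cytoplasmic pool, report background-subtracted intensities for both compartments and their ratio. Look for the same direction of change in images and blots, without expecting identical numbers.

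If you cannot obtain the other antibody, base your conclusion on the fractions.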